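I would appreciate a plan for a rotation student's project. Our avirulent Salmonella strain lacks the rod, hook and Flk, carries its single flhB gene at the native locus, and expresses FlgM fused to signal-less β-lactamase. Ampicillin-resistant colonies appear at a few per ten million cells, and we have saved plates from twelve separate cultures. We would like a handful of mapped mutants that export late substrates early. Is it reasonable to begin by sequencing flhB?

Yes, begin with flhB. Sec mutants and partly defective export pores become a large share of survivors when a second flhB copy hides the common recessive class, leaving events near one per billion cells. Your strain has one copy, and your frequency is at least a hundred times higher. The ordinary flhB mutants should therefore dominate, and the usual mapping is appropriate.

1. Pick a large and a small colony from each culture where both are present. Purify them on selective agar alongside the parent, then freeze stocks. Treat identical alleles from the same culture as siblings.

2. Measure each isolate's ampicillin minimum inhibitory concentration, using the same medium and inoculum throughout. Keep those that reproducibly exceed the parent.

3. Amplify and sequence all of flhB, including the parent's gene for comparison. Pay particular attention to the region encoding the cytoplasmic C-terminal domain, and record stops and frameshifts as well as substitutions.

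4. Transduce each distinct allele into the unselected parent with a marker near flhBAE. Score resistance and sequence a few resistant and sensitive transductants. Resistance should travel with the allele. If an isolate has no flhB change, save it for separate linkage mapping.

5. Introduce an expressed wild-type flhB, with empty vector as the control. A return to sensitivity shows that the allele is recessive.

6. Delete fliK in representative mutants to learn whether they still need it. Those lacking FlhB's cleaved domain should continue to export the reporter.

7. Choose a handful of different, independently obtained alleles, and record the sequence change, resistance level, dominance and FliK requirement for each.

An flhB change that carries the phenotype into a clean background is a mapped switch mutant. That gives your student what the project asks for, without a wider search of the genome.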